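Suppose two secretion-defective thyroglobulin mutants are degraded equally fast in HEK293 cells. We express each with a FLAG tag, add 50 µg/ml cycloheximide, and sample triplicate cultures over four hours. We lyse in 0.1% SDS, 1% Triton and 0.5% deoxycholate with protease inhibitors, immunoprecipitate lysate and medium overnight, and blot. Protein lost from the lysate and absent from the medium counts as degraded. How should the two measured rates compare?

Your calculation counts anything unrecovered as degraded, so the main question is whether one mutant becomes harder to recover during the chase. Misfolded thyroglobulin forms disulfide-linked aggregates, and any that pellet during clarification would look like degradation. To separate the rates, however, a sizeable fraction of one mutant would have to become newly insoluble within four hours. Your three-detergent buffer should extract most ER-retained thyroglobulin, including disulfide-linked complexes, which a reducing gel then resolves. A constant difference in recovery cancels when you normalize each mutant to time zero. Blotting the final pellet once would be an easy check.

Cycloheximide can also slow disposal by depleting short-lived degradation factors. Over four hours that effect should be modest and largely shared by both mutants, so it matters more for absolute half-lives than for this comparison.

The two measured rates should therefore be about equal. Expect similar declines in lysate signal and little or none in the medium, provided the beads and blot are not saturated. Thyroglobulin turns over fairly slowly, so you may see only partial loss by four hours, and the fraction remaining will be more reliable than an extrapolated half-life.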